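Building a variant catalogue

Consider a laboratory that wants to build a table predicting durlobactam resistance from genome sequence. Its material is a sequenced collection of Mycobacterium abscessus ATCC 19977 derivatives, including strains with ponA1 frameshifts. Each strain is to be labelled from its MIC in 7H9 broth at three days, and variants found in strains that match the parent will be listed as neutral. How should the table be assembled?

A catalogue inherits the errors in its labels. PonA1 loss at most doubles the three-day broth MIC, although it raises the five-day 7H10 agar MIC more than sixteenfold. The proposed labels would therefore list resistance mutations as neutral.

Measure every strain beside the parent by agar dilution. Apply 15 µL at OD600 0.05 to 7H10 containing twofold durlobactam steps from 1 to at least 128 mg/L, with drug-free controls. Read the lowest concentration that stops visible growth after five days. Build the table from these values, provisionally labelling repeatable increases of fourfold or more as resistant.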